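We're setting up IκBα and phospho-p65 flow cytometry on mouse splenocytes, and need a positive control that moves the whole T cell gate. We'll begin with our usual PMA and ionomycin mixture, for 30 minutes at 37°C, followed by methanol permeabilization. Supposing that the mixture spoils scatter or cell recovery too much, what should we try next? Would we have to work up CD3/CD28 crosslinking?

Both your options are ways of delivering complete activation, although you only need to see one of its first steps. Protocols built for a distant outcome often contain ingredients that a nearer readout can do without. Ionomycin is in your mixture for the sake of cytokine production, while PMA can probably reach NF-κB unaided, by way of protein kinase C and IκB kinase. Treating the pair as inseparable could send you into a fiddly crosslinking protocol when a simpler control is available.

In human blood mononuclear cells cultured overnight, 50 nM PMA alone activates NF-κB in essentially all T and B cells at 30 minutes, with no robust response in monocytes. That is grounds for suspecting the same of mouse lymphocytes, but you'll have to check.

Split one spleen preparation among vehicle, 50 nM PMA and the full mixture. Fix at 30 minutes and compare recovery, scatter and both markers within each lineage. If PMA suffices, the entire T cell peak should lose IκBα and gain phospho-p65, even if it still overlaps vehicle. If it does, and the cells fare better, drop the ionomycin. Test LPS separately for any myeloid gate.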